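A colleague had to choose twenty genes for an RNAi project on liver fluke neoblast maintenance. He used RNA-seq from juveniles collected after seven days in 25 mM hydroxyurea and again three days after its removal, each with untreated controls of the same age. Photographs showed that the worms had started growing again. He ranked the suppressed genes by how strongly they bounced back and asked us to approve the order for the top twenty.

Hold the order, because this ranking probably pushes the wanted genes towards the bottom. After this regimen, growth can resume while EdU-positive nuclei remain scarce. Neoblast transcripts should then stay low, and the strongest rebounders are more likely to reflect general growth or relief from drug stress.

Rebuild the list from the existing reads. At each time point, divide treated expression by its age-matched control, including for nanos and argonaute. Check current proliferation with a final 24-hour EdU pulse in treated and control worms from a matching culture. If labelling and markers remain low, favour genes that fall about as far as the markers and stay down with them. Before committing to knockdowns, look for reduced expression in serum-deprived worms and confirm co-localisation in situ.

The evidence for failed recovery is limited to this regimen and a short washout, and the transcript behaviour is a prediction, so the pulse matters. Ranking by rebound becomes reasonable only where labelling demonstrably returns, which may require a milder treatment or a longer washout.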